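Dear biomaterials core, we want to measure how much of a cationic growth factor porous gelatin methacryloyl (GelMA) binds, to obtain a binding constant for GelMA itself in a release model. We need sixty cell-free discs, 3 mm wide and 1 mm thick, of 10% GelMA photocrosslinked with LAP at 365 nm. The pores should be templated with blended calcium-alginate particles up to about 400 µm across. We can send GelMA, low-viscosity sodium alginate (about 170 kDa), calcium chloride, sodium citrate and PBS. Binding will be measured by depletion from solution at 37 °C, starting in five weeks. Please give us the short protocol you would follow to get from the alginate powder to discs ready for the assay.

Your discs will go through templating, light exposure and extraction, and the assay will credit everything left in them to GelMA. Most of that history is harmless. LAP and citrate are small and should wash out of a 1 mm disc readily. Particles of 400 µm are coarse for this thickness, but normalizing to dry mass handles much of the resulting variation. Crosslinked GelMA should also tolerate several days at 37 °C.

The alginate needs more thought. Citrate removes calcium and liquefies the particles, but leaves the 170 kDa chains intact. Those in enclosed pores must escape through a 10% network, and I would expect some to stay, although results on this differ between labs. A disc could look perfectly porous while retaining a polyanion that binds your cationic factor, inflating the apparent affinity. More rinsing is an unreliable remedy, so we would cut the chains with alginate lyase, which we would need to order.

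We would dissolve alginate at 2% in water, drip it into 100 mM calcium chloride and cure overnight. We would then blend, sieve below 400 µm and rinse in saline. The drained particles go at about 30% by volume into warm GelMA with LAP, giving 10% and 0.1% respectively in the liquid phase. Saline replaces PBS here to avoid calcium phosphate. We would cast 1 mm sheets, cure at 365 nm for about a minute per side and punch eighty discs to allow spares.

Next come 24 hours in 55 mM citrate with three changes, a rinse, and 48 hours at 37 °C in sterile, protease-free alginate lyase, refreshed once. A day in PBS with 1 M sodium chloride helps remove fragments and enzyme, followed by three days of PBS changes and dry weighing of spares.

That is the protocol we would run, taking about two weeks. Before release, we would make one check, a uronic acid assay on digested spares against alginate-free GelMA, requiring residual alginate to be too low to explain appreciable binding at your protein dose. I am fairly confident digestion will achieve that, whereas I would not trust citrate alone.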